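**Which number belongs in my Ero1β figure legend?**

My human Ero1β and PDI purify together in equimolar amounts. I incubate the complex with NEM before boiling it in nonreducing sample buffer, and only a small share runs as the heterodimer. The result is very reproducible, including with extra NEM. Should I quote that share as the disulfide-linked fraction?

**Best answer**

Quote it only as a lower bound, since it could be severalfold low. PDI's resolving cysteine apparently hides from NEM until unfolding lets it break the link, so extra reagent proves nothing. Purify the complex with PDI Cys400 changed to alanine and run it beside wild type, confirming that the heterodimers migrate alike. For each, compute 1 − (nonreduced monomer ÷ reduced monomer) at equal loading. A big jump implicates Cys400. Put both values and your 1:1 stoichiometry in the legend, because the mutant may overstate natural occupancy.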